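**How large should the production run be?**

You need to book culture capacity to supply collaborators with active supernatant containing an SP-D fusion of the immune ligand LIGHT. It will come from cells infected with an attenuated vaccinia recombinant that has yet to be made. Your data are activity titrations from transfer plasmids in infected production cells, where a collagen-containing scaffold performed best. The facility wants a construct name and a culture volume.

**Problem.** Both answers depend on output you have not measured. A collagen-containing fusion that excels from plasmid may be made poorly by the recombinant, leaving your batch short when a lower-ranked, collagen-free design would have supplied much more. Matching cells and cassettes does not prevent this. The evidence covers just one strain and partner and offers no conversion factor.

**Action.** Keep the booking provisional until you have completed these steps.

1. Generate recombinants for the top scorer and the best collagen-free scaffold at once. Consider a flexible linker after the coiled coil, since it can improve the latter.
2. Sequence and titre the stocks, then run small parallel infections at the intended multiplicity and harvest time.
3. Define units per millilitre as the dilution factor giving a set response below saturation.
4. Name the construct with consistently higher output and replication equal to the empty vector's.
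5. Calculate volume as total units required divided by that recombinant's units per millilitre, allowing extra for variation and handling losses.

**If output is low.** Blot reduced samples for a shared epitope. Faint bands point to yield, while normal bands suggest assembly or function.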